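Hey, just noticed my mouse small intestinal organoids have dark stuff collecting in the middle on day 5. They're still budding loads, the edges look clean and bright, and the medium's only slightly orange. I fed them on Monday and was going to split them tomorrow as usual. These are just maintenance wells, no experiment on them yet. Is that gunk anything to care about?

No, that's normal. It's dead cells shed into the lumen, just as they would be in the gut, except that here they have nowhere to go. Plenty of buds and bright edges on day 5 mean healthy organoids, so split tomorrow as planned.

1. Feed today only if the medium is heading toward yellow.
2. When you split, pipette enough to open the lumens and release the debris.
3. Wash in cold medium and spin gently, around 150 to 200 g for three minutes, so that much of the gunk stays in the supernatant.

In future, split a day earlier if the centers turn nearly black and the buds start collapsing or organoids burst.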